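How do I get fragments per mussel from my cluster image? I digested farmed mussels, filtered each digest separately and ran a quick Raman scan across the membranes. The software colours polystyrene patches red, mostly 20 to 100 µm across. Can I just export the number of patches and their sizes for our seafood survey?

That export would probably make your mussels look cleaner than they are. Brief exposures leave weak spectra unclassified, especially around rims, so fragments shrink, vanish or break into several patches. Counts could be around twofold low and area threefold low, though these are not correction factors.

Let a darkfield photograph supply the outlines. Hold the membrane flat, make sure particles are separated, and give the smallest more than about 50 pixels. Segment with a local threshold, in separate passes for large and small objects, and tune it against several images you have marked by hand, checking both misses and false detections.

Next, record roughly 20 s of Raman signal near the middle of each object, on solid material, and search a library. The confirmed plastics give your count per mussel, and their photographed outlines give the sizes. Barely visible or mixed pieces may still need slow mapping.

Not every lab sees the same shortfall, so test one membrane. Superimpose the two images, reunite split patches, remeasure uncoloured particles, and divide the red area by the optical area of confirmed polystyrene.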